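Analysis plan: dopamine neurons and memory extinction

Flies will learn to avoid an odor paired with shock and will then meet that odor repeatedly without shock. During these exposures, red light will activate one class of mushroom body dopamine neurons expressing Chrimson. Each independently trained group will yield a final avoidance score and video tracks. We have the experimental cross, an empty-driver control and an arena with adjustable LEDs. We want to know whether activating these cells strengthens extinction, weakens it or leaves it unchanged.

Each score arises from light acting on an opsin, the opsin driving cells within a feedback network, and the fly responding to the light itself. None of these responses need be proportional to brightness. An effect in dim light may disappear or reverse at maximum, so a single setting cannot answer our question.

We will therefore test both genotypes at 1, 5, 20 and 100 percent output. Pulse frequency, duty cycle and duration will be fixed and recorded. We will report mean irradiance at the fly as peak irradiance times duty cycle.

The primary estimates will be the four differences between experimental and control means, with confidence intervals adjusted for multiple comparisons. Any claim that doses differ will rest on the genotype-by-dose interaction, since significance at just one dose does not show this. Video tracks will identify conditions in which poor movement invalidates scores.

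An effect at only one end will prompt a wider series, and effective doses will be replicated in new flies. We will report every dose and treat a null at maximum as applying only there.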